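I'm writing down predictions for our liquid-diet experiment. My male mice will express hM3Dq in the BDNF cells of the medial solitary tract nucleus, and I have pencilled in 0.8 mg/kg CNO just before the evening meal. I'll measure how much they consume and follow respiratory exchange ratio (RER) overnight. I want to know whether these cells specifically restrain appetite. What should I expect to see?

Above all, I must titrate CNO while recording energy expenditure and body temperature. Near 1 mg/kg, I expect both to fall along with intake and RER, which would muddy any claim about appetite. At 0.03 mg/kg, I expect less eating and a smaller, clear RER drop without detectable suppression. I'll compare saline with 0.03, 0.1, 0.3 and 1 mg/kg intraperitoneally, including receptor-negative littermates to reveal effects of the drug alone. Then I'll replace my pencilled dose with an effective one that keeps expenditure and temperature normal.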